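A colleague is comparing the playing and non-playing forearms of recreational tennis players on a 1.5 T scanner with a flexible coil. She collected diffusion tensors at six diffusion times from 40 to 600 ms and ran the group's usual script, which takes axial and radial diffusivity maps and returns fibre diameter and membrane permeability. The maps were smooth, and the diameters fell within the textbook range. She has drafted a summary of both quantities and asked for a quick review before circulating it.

The script fits the random permeable barrier model with free diffusivity, D0, fixed to long-time axial diffusivity. That setting needs changing first, because D0 fitted from radial data tends to be about a tenth lower. Starting too high makes the radial signal seem more restricted than it is, so the membrane time scale τ falls and the membrane density ζ rises. Since diameter is 2√(D0·τ)/ζ and permeability is √(D0/(4τ)), fibres come out too small and too permeable. An excess of 0.3 µm²/ms can remove a few tens of micrometres, and bounding τ leaves most of that error.

The textbook diameters offer no reassurance, as parameters picked at random mostly give 25–100 µm anyway. I recommend the following rerun.

1. Average radial diffusivity over a large muscle region in each forearm at every diffusion time, and fit D0, τ and ζ freely.
2. Divide each fitted D0 by mean axial diffusivity at times above 50 ms. A ratio near 0.9 is typical of healthy legs, but it comes from one scanner without histology, so these forearms need their own value.
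3. Fix D0 for each forearm at the cohort ratio times its axial mean.
4. Set τ limits around the regional results. The leg range of 350–750 ms is only a guide.
5. Build 100 random dictionaries of 1,000 model curves, with ζ between 0.1 and 3 and independent noise matched to these scans. Give each voxel the median of its best matches.
6. Repeat with D0 raised and lowered by 10%. If τ crowds its lower limit, suspect a high D0, and if it crowds the upper limit, suspect a low one.
7. Compare the histograms with random draws, and the diameters with the regional free fits.

The summary should compare arms by diameter, whose ordering withstands a shared D0 error better than its absolute value. It should make no physiological claim about permeability, which the constraints largely dictate.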